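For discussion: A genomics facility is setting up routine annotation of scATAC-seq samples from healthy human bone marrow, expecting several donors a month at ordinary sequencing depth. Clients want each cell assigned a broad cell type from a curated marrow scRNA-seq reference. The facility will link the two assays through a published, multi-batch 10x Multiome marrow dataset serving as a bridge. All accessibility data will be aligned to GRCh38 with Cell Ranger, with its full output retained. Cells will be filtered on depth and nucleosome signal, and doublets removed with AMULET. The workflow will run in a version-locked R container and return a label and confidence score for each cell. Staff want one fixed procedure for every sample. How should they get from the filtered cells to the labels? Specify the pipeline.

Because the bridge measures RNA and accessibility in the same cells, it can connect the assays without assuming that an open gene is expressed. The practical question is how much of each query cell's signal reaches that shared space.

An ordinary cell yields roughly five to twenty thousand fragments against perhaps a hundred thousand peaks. Most peaks therefore read zero in any cell, so would counts pooled by gene carry its identity better? Pooling reduces sparsity but loses distal enhancers, and the balance cannot be worked out from principles. Experimental testing of bridge transfer in healthy marrow supplies the answer, on limited evidence: gene activity tends to give noticeably lower error than peaks.

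A peak-based pipeline would give little sign of this. It would run cleanly and return familiar lineages with plausible scores. Staff would probably blame doubtful assignments on donor variation or continuous differentiation, while avoidable errors recurred every month. Predicting held-out, labelled bridge batches from ATAC alone with each representation, and averaging the per-type error rates, would expose the gap.

The facility should keep the bridge and use gene activity, running that check once at setup. It should count bridge and query fragments over gene bodies plus 2 kb upstream, normalize them identically, and build and freeze Seurat's bridge ATAC reduction from those counts. Each donor is then projected into it, and each cell receives its top transferred label and prediction score.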